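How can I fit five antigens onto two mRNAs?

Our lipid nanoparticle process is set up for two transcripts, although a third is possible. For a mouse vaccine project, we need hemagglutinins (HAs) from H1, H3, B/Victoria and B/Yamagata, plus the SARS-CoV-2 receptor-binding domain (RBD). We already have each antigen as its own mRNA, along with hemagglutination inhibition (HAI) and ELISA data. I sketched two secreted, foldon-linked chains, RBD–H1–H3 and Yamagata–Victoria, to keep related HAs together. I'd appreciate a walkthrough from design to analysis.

Split up the B HAs so that each leads its own chain. B HA can give poor HAI titers behind another antigen, including another B HA, and neither flanking foldons nor long linkers reliably rescue it. Your sketch puts Victoria in exactly that position.

1. Place each B HA directly after a signal peptide and follow it with an influenza A HA, which tolerates being downstream. You could use Victoria–H3 and Yamagata–H1.

2. Append the RBD to the C-terminus of one chain. It can raise binding antibodies well from there, whereas at the front it can depress responses to both B and the following HA.

3. Use whole HA ectodomains, and join antigens with a foldon flanked by glycine-rich linkers. There is no need to delete a foldon just because it repeats.

4. Default to a long linker, such as 37 residues, after each foldon. Any benefit is uncertain and secondary to order.

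5. Confirm that both proteins are secreted at full length, for example by western blot of culture supernatants.

6. Immunize with the pair, alongside a control group receiving your separately encoded antigens. Measure RBD-binding IgG and HAI against all four strains, since losses can reach beyond the junction you changed.

7. For each strain, calculate d as the candidate's mean log2 titer minus the control's. The geometric mean titer ratio is 2^d, so a d of −1 means half the control titer. Find the confidence limits of d and raise 2 to each to get the ratio's interval.

8. If fusion weakens an antigen, move it to your third transcript and co-formulate.

Treat this layout as a default. The evidence is thin, comes from mice, and covers the position penalty only for one Victoria strain. It cannot predict the size of a loss with your strains, which is why you need the control group.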